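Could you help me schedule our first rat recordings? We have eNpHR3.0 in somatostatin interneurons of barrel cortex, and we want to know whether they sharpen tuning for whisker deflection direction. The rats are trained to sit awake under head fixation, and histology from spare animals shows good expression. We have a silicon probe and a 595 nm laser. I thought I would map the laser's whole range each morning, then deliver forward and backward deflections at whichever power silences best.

I would drop the full power map. Awake cortex needs inhibition to keep recurrent excitation stable, and removing too much can wipe out sensory responses and leave activity irreversibly bursty. If these cells shape tuning by restraining recurrent activity, you could disrupt that process before your first trial. Lit and unlit trials might then agree simply because both come from altered cortex.

Use this order in each rat:

1. Before any laser exposure, record spontaneous firing and reference whisker responses. Look for sustained activity. If it is already sparse and bursty, consider bleeding, drilling heat, or repeated penetrations.
2. With no whisker stimulus, give brief pulses, beginning very dim. Stop as soon as spontaneous firing clearly rises, and keep that setting. This is the most important step, so do not try higher powers just to finish the curve.
3. Compute 100 × (on − off)/off from spontaneous population rates. An increase of 25–100% is a provisional target. Judge by firing, because equal brightness can produce very different suppression.
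4. Repeat the reference recording with the laser off.
5. Interleave lit and unlit deflections, with light running from 500 ms before the stimulus to 300 ms after it ends.
6. Subtract each condition's own 200 ms prestimulus baseline and set negative responses to zero. Compare |F − B|/(F + B) between conditions, where F and B are forward and backward responses and their sum is above zero.
7. Finish with another reference recording. Compare firing rate, burstiness, and whisker responses across all three. After a persistent shift, a null says little, so repeat gently in an unexposed rat.

These numbers come from mouse auditory cortex and need recalibrating. The lasting change is one lab's unquantified observation, its masking of tuning effects is an inference, and results elsewhere are mixed. Your reference recordings will show how your preparation behaves. Even in stable cortex, a null under partial suppression leaves room for a contribution.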